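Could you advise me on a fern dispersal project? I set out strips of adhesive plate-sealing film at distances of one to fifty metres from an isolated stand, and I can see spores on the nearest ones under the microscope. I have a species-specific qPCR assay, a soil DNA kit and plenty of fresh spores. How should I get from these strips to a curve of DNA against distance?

Put each strip, cut to 3 × 1 cm and loosely folded, straight into the kit's bead tube with lysis buffer, then beat and purify. Avoid extracting a dried acetone or ethanol wash, which can make even loaded strips read negative. With fungal spores, beating the film roughly matches extracting free spores, as long as the glue stays intact, as Microseal 'B' does. Ferns need their own check. Dry known amounts onto spare film, confirm that beating sheds no adhesive, and compare copies with equal amounts extracted without film before using your transect.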